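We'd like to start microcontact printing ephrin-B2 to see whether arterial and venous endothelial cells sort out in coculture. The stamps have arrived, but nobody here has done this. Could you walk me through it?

I'd print protein A/G and capture ephrin-B2-Fc on it, which orients the ligand and spares it from drying. Stripes of 50 to 100 µm suit endothelial cells.

Sonicate the PDMS stamps in 70% ethanol, rinse and dry. Ink with 50 µg/mL protein A/G plus a little fluorescent BSA for 30 minutes, rinse with water and blow just dry. Immediately place each stamp on plasma-cleaned glass, tap lightly, leave for two minutes and lift straight off. Practise with fluorescent BSA first. Filled gaps usually mean too much pressure, and smears mean a wet or sliding stamp.

Coat with fibronectin at 5 to 10 µg/mL for 30 minutes, block with 1% IgG-free BSA, then add ephrin-B2-Fc at 5 to 10 µg/mL for an hour. Rinse and keep wet. Make Fc-only controls, and stain a spare for ephrin-B2.

Label the two populations with different dyes and seed about 10,000 cells per cm², both separately and mixed. Use low or IgG-depleted serum, since antibodies compete for protein A/G. Image at 4, 24 and 48 hours, comparing occupancy with stripe area. I'd expect EphB4-rich venous cells to avoid the stripes.

Check EphB4 and ephrin-B2 expression beforehand, because arterial and venous identity fades in culture. If transfer stays patchy, filling silicone microchannels with preclustered ligand is more forgiving.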